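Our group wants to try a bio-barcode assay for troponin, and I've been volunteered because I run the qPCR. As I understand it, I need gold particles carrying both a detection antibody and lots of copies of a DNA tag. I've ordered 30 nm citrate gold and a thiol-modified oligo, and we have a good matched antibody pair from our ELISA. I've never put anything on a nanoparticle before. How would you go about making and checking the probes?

I'd adsorb the antibody first, then add the thiol DNA and salt gradually. Keep this away from your qPCR area, since stray barcode will contaminate your blanks.

1. Adjust the gold to pH 9 with potassium carbonate. Titrate carrier-free antibody at 2 to 20 µg/mL, finding the lowest dose that stays red in 1% NaCl.
2. Incubate 1 mL of gold with half that dose for 30 minutes, leaving room for DNA.
3. Reduce the oligo with TCEP for an hour, desalt, and add 1 to 2 nmol.
4. Add phosphate to 10 mM and Tween 20 to 0.01%, then bring NaCl to 0.15 M over several hours. Refrigerate overnight.
5. Block with 0.5% BSA and wash at about 7,000 g for 15 minutes, repeating until supernatant Cq plateaus. Store at 4 °C.

Expect a peak shift of a few nanometers, whereas purple means aggregation. Confirm binding with a dot blot sandwich, with and without troponin. Count barcodes by qPCR of diluted probes, expecting roughly 100 to a few hundred per particle (OD 1 is about 2 × 10¹¹ particles/mL).

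If DNA displaces too much antibody, use less oligo or attach the antibody through a thiol-PEG-NHS linker. The linker is also safer if you later add PEG-thiol to cut background, since an overnight excess can strip adsorbed antibody. That loss varies between preparations, so compare blots before and after. If gold hampers amplification, release the barcodes with DTT and dilute.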